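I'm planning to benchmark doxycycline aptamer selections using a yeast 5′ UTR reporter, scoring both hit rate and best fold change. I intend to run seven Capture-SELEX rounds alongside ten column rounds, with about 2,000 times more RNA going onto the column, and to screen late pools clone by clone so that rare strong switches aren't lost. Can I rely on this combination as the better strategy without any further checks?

Yes, capture yields switching clones far more often. And yes, a late column pool that looks nearly inactive can hold a strong switch that capture leaves too rare to find. That does happen with doxycycline in yeast, although not necessarily in every library. What has not been shown is that adding a column beats giving capture the same RNA and effort, and your unequal inputs cannot settle that.

Begin with the beads. The missed aptamer hybridises poorly to the capture oligonucleotide, the probable cause of its rarity. Load equal labelled amounts of a known aptamer with your docking sequence folded into its structure and of a well-captured RNA onto separate portions. Much lower retention of the first means your conditions have that blind spot.

Next, presort for drug-free expression and assay about 100 clones each from column rounds 6, 8 and 10 and capture rounds 5 and 7. Sequence the hits, since many capture clones can be copies of one RNA.

For your benchmark, keep both arms and add a capture-only arm matched to their combined RNA input and screening effort.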